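An immunologist would naturally assume that tissue should be digested before its T cells are stimulated. With mouse dura, the brain's outer membrane, that order reportedly leaves fewer alive, possibly because freshly digested cells tolerate stimulation badly.

Electrophysiologists meet something similar in BeHAPe cells, a fragile engineered human line. Pipetting and fresh medium raise blisters on their membranes, which hinder sealing with a recording electrode. In both cases, separating cells seems to leave them unfit for the next demand.

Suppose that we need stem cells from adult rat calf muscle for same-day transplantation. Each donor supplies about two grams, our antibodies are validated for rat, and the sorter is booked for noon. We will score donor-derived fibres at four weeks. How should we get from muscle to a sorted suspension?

Any route will dismantle living tissue shortly before its cells face a hard test, and cells respond as they are freed. Digestion takes the place of the pipetting, and grafting that of the stimulation, so good donors could look poor. We cannot reverse the order as with dura, because sorting requires single cells.

In mice, digestion itself switches on p38 and JNK, lowering the survival and engraftment of even uncultured stem cells. For rats this is a suspicion, so pilot the mouse procedure.

1. Define full strength as 10 µM SB202190 plus 2.5 µM SP600125. Use one-tenth strength for harvest and washes.
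2. Digest with collagenase and dispase at 37 °C in full-strength inhibitors.
3. At 20 minutes, move released cells to ice. Give the fragments 20 more in fresh solution.
4. Maintain full strength through staining, sorting and collection.
5. Adopt the inhibitors if viability and yield per gram exceed those of a DMSO-only portion.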